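Equal bursts of spikes at the crest and trough of a stimulating current give a phase-locking score near zero, however precise their timing. The calculation averages positions around the cycle, so each burst erases the other. A histogram shows both immediately.

In visual mapping, a flickering bar stimulates many of a neuron's inputs together. Their combined signal masks differences in the areas they respond to, which is why they need mapping individually. Both measurements lose information when distinct contributions are merged before anyone looks at them.

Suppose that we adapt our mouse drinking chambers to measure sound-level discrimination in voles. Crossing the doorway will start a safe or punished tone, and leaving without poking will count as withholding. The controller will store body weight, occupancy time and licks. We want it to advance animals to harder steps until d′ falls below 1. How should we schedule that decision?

The schedule relies on an aggregate that may conceal two behaviours, with the uninformative one blunting the other. Visit types correspond to the separate bursts or inputs, although we expect dilution here and not cancellation. In mice, the briefest visits are probably not efforts to drink, and counting them raises false alarms and reduces d′. If voles behave similarly, testing would stop early, leaving thresholds too high.

1. Reserve days before conditioning to plot safe-visit durations, with and without pokes.
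2. If a distinct brief peak appears, fix a cutoff covering it, below which almost no visits contain pokes. Otherwise, do not filter.
3. Apply that cutoff to both tones, whatever the response, and retain longer pokeless visits.
4. Review both versions of d′ after each step, and continue until both fall below 1.
5. Report filtered and unfiltered thresholds, since some fast departures are real avoidance.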